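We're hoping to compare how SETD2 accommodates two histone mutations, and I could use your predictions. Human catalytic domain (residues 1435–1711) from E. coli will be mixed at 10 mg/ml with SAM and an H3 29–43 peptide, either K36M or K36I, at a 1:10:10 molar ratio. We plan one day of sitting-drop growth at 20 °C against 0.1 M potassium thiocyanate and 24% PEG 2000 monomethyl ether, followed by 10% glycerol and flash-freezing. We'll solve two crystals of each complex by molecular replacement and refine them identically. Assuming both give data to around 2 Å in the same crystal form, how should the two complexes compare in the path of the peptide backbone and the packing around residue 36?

Peptide co-crystallography relies on the peptide filling its site and being held by contacts that reflect recognition. Here, 10 mg/ml of a roughly 32 kDa domain is about 0.3 mM, giving about 3 mM each of peptide and SAM. That should saturate binding even if K36I binds appreciably more weakly. SETD2 grips the residues flanking position 36 in an extended channel, and both mutants retain those contacts.

The lysine channel is largely hydrophobic and aromatic, suiting either replacement. Methionine is unbranched and can follow the path of lysine's aliphatic chain. Isoleucine is shorter and β-branched, so it needs more room near the entrance. Rerouting the backbone would require a clash that small side-chain adjustments could not relieve, which is unlikely for residues of such similar volume.

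SAM could give way to SAH through breakdown or carryover from purification. However, neither peptide has an acceptor at position 36 to drive turnover, growth takes only a day, and SAH occupies essentially the same site. Losing the methyl group might slightly alter contacts at the channel's far end, but should not move the peptide. Omit density will show which cofactor to model.

The two complexes should therefore be nearly superimposable, with ordered peptide backbones agreeing within roughly 0.2–0.5 Å and any larger variation confined to the termini. Both side chains should occupy the lysine pocket, enclosed by residues including Tyr1579, Phe1664 and Tyr1666. Methionine should reach further toward the cofactor, while isoleucine packs nearer the entrance with only minor local adjustments.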